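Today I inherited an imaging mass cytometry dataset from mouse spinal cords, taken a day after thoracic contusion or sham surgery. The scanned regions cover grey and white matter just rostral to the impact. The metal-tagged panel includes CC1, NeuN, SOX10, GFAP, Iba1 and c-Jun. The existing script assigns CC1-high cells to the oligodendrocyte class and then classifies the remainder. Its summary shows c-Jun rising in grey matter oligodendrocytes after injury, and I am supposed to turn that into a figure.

The script assigns CC1-high cells before it ever looks at NeuN, and it does so in freshly contused grey matter. Neurons there can become CC1-positive within 24 hours. Reading the antibody through a metal tag does not change that, so neuronal c-Jun could be landing in the oligodendrocyte class. The same gate would look perfectly sound in shams.

I will reclassify before plotting anything, requiring nuclear SOX10 as well as CC1 for a grey matter oligodendrocyte. Simply excluding NeuN-high cells would be too weak, since injury can dim NeuN. I will also inspect the masks for large, neuron-shaped bodies and for signal spilling over from neighbours.

Support for this labelling is only preliminary, and I cannot assume its size. I will measure how many CC1-high cells carry NeuN in injured and sham grey matter at matched levels.

Then I will plot c-Jun positivity per mouse for neurons and confirmed oligodendrocytes, giving white matter its own panel. The figure will claim a grey matter oligodendrocyte response only if the rise persists in the SOX10-confirmed cells.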